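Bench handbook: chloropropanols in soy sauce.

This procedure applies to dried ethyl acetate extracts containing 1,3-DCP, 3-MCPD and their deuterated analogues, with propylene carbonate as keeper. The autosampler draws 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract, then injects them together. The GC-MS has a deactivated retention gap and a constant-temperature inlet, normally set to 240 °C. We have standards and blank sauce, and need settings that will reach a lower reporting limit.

1. Lower the inlet to 100 °C. MSTFA boils near 130 °C and probably leaves a hot liner before it finishes reacting. Much colder settings impair reaction and transfer.

2. Use 60 seconds splitless, helium at 1.5 mL/min and a 60 °C oven to transfer and focus the derivatives.

3. Heat equal volumes of standard and MSTFA at 70 °C for 60 minutes, with the septum unpierced, to make a fully converted reference.

4. Inject four replicates at each of several temperatures around 100 °C. Results differ between laboratories, so this check is necessary.

5. Divide each raw area by the reference area, corrected to equal injected amounts. Choose by the weaker analyte's yield and precision, because isotope ratios hide the loss. Expect somewhat under half.

6. Add the analogues before extraction and calibrate by identical injections, which compensates for partial conversion.

7. Check spikes at the reporting limit, and run blanks after high standards, because cool liners can collect residues.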